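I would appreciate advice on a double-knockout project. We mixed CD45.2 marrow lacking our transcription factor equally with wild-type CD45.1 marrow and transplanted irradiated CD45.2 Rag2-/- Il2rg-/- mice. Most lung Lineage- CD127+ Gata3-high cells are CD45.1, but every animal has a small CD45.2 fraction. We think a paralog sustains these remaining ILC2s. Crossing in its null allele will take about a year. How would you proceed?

Hold the cross until you know that the remaining cells are mutant. Your hosts are also CD45.2, and their lungs can contain immature Lineage- CD127+ cells, including Gata3-high ones. Your single knockout might already cause a complete block, leaving nothing for a paralog to explain. This background has only been described by cytometry in unirradiated mice, and findings vary between labs, so test for it directly.

1. Repeat the transfer, ideally into hosts distinguishable from both donors by a reporter or congenic marking. Your competitor's label identifies only the competitor.

2. Add a group receiving no cells and another receiving wild-type CD45.1 plus wild-type CD45.2 marrow. Condition, harvest and stain all groups together. You could give 200 cGy twice, four hours apart, inject two million cells the following day, and analyze after six weeks. Host cells may survive this treatment.

3. Most importantly, narrow the Lineage- CD127+ Gata3-high RORγt- gate to cells expressing both ST2 and CD25, which the residual host population lacks. You should see almost nothing there in mice given no cells and an obvious population in the wild-type mixture. Record numbers per lung along with percentages.

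4. Look for CD45.2 B or T cells as separate proof that mutant marrow engrafted.

5. For each mouse, calculate CD45.2 divided by CD45.1 within the mature gate, for both counts and marker intensities. Judge these ratios against the wild-type mixture, whose ratio need not be one. After irradiation, CD45.1 may lead slightly at first, while CD45.2 tends to win later.

6. If mature CD45.2 cells clearly exceed background, some ILC2s do develop without your factor, and compensation is worth testing. If the CD45.2 cells lack ST2 and CD25, they might belong to the host, be arrested mutants, or be mutants that misregulate those markers. Sort and genotype them, and regard the question as open until then.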